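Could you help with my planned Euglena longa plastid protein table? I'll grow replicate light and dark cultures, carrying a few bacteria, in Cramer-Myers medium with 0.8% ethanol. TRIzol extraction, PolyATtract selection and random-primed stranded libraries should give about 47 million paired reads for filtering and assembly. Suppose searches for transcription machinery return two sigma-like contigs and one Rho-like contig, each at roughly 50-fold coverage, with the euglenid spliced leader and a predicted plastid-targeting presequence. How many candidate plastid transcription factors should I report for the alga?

A homology search responds to sequence resemblance, regardless of which organism supplied the RNA. Sigma factors and Rho are ordinary bacterial proteins, and poly(A) selection reduces bacterial RNA without eliminating it. Random priming would copy any carryover, so even 50-fold coverage would not establish algal origin alone.

If the alga lacked these genes, however, bacterial hits should have bacterial upstream sequence, perhaps with neighbouring operon genes, and no euglenid spliced leader. That leader is added to nuclear transcripts by the alga's own splicing machinery. Each contig also encodes a predicted plastid presequence. Contamination would therefore require an algal 5′ end to have been misjoined, in frame, to a bacterial coding sequence. That is unlikely with paired reads at this depth, and is readily checked in the existing read alignments. The Rho-like sequence may be the more surprising, but it has the same evidence as the others.

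The two sigma-like contigs could also be versions of one gene. Since both contain a leader, a presequence and a recognisable sigma region, they are not simply opposite halves of a transcript. They would merit collapsing only if alignment showed near-identical alleles or isoforms, and nothing given suggests that.

The table should list three candidate nucleus-encoded plastid transcription factors: two sigma-like initiation factors and one Rho-like termination factor. Although non-photosynthetic, E. longa retains a transcribed plastid genome, so these are biologically reasonable candidates. Their localisation and function should be labelled as predicted.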